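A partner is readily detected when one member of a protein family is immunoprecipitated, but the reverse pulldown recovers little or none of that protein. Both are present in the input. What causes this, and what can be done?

Most often this reflects unequal abundance. If the family member, A, is scarce and mostly bound to an abundant partner, B, pulling down A brings plenty of B. Pulling down B mainly collects molecules that are free or bound to other things, including A's relatives, so little A appears. A one-way result is common and doesn't rule out the interaction. Use enough antibody to deplete most of B, scale up to 1 to 2 mg of lysate, and load most of the eluate beside 1 to 2% of the input.

The next possibility is that the B antibody recognizes a surface covered by A, or displaces A when it binds. Try an antibody against another region, or tag B at either end and express it near endogenous levels. The antibody may also simply be poor at capturing native protein, even if it blots well.

The explanation you most need to exclude is that the forward result is misleading. The A antibody may capture a related family member that is the real binder, or recognize B directly. For example, the LAMP2B antibody ab18529 can also bring down LAMP2A, so an apparent LAMP2B partner may belong to LAMP2A. This may vary with lot and cell type, so blot your eluate specifically for the relative. Repeat that IP in cells with A knocked out or knocked down, where B should disappear or fall accordingly. If the relative comes down, also check that B is still recovered from cells lacking only that relative. An IgG control cannot test this.

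The quickest way to sort these out is to blot the input, unbound fraction and eluate from both IPs for both proteins. If B mostly stays unbound in its own IP, capture is poor. If depleting A barely reduces B, only a small share of B is in the complex, which fits the abundance explanation. If B is captured well but A stays behind, suspect disruption, a masked subpopulation or a false forward result. Should A run near 50 or 25 kDa, use a conformation-specific secondary so antibody chains don't hide it.

If the reverse still fails, try crosslinking cells with about 1 mM DSP for 30 minutes before lysis, or confirm the association by proximity ligation or with purified proteins.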